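A structural biologist naturally assumes that a stabiliser just stabilises. But purify a malate-sensing channel with cholesteryl hemisuccinate, and it can look the same with or without malate. The additive piles up in the detergent around the protein, and probably takes malate's seat. Any helper, once it's concentrated enough, may start acting on the thing you came to observe.

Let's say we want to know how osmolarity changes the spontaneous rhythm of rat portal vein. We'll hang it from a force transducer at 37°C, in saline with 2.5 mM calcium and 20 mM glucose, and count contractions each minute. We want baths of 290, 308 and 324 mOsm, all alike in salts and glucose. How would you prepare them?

You'll reach for an uncharged solute to make up the difference. That is your stabiliser, and the vein's pacemaker is your channel. If the solute restrains the pacemaker, more of it means fewer beats, and you'll announce an osmotic effect that is partly chemical. The channel can be purified without its additive, whereas you must add something, so you have to test it.

Rat diaphragm lymphatics tell us where to start. There, replacing 33 mM glucose with sorbitol about halves the rate in ten minutes with no osmotic change. Mannitol with 16.5 mM glucose maintains it, though dependably for only twenty minutes or so. And in mouse leg lymphatics, 23 mM glucose is itself a brake.

For a vein, these are only grounds for suspicion. So compare your 20 mM glucose with about 5, and pick a level that leaves the rhythm alone. Next, at matched osmolarity and non-suppressive glucose, run a mannitol control beside glucose-only veins and see how long they agree. Equilibrate without mannitol, and finish both baseline and test within that time.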